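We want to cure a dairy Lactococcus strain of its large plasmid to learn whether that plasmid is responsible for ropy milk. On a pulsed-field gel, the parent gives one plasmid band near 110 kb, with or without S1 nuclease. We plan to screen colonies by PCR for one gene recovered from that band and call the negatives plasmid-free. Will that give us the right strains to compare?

Only if that band represents one plasmid. Linear DNA migrates untreated, while a large circle may stay in the well until S1 opens it. At similar lengths, they finish together. Your gel therefore means at least one plasmid, and PCR-negative colonies could retain another.

Sequence the parent, then hybridize replicon-specific probes to both lanes, wells included. A retained circle's signal shifts from well to band after S1. Because some circles migrate untreated, also cut once, far from any putative ends: circles yield one full-length fragment, linear plasmids two shorter ones. Then screen colonies for every replicon.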